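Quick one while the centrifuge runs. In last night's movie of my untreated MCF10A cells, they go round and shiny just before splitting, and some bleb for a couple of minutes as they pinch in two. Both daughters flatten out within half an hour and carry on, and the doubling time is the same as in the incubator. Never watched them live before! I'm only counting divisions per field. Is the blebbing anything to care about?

No, that's normal division. Cells loosen their grip on the dish and round up as they enter mitosis, which makes them look bright in phase contrast. As the furrow tightens, pressure inside the cell pushes out small patches of membrane, especially at the poles, and these retract again. With daughters flattening within half an hour and a doubling time that matches the incubator, your imaging conditions look good, so keep them as they are.

For counting, pick one event, such as the first frame showing two distinct daughters, and use it throughout. Note the starting cell number in each field too, so you can compare fields that began at different densities.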